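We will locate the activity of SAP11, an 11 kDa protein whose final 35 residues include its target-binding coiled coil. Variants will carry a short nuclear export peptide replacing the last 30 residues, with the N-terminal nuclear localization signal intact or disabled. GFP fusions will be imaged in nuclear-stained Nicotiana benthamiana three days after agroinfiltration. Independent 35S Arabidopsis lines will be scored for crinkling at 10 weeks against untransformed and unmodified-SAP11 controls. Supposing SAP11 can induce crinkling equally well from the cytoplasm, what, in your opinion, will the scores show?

I'll start with the protein that each construct actually makes. At 11 kDa, SAP11 has roughly 95 residues, and its target-binding coiled coil lies within the last 35. Replacing the last 30 removes about a third of the protein and leaves only five residues of that region. Both export variants therefore lose most or all of the coiled coil before any transport takes place. For activity to survive, the remnant would have to bind the targets unaided, which seems unlikely. A short export peptide may be leucine-rich, but it will not recreate a specific binding surface.

Next, the protein has to accumulate and move. Truncation might destabilise it or release free GFP from the fusion, which an anti-GFP blot would reveal, although even a stable product would still have the binding defect. With its localization signal intact, it should shuttle and probably be mostly cytoplasmic, and with the signal disabled it should be more so. The Nicotiana images could thus look exactly as intended while saying nothing about activity.

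Finally, the protein must bind its targets in Arabidopsis to crinkle the leaves. This is where the chain breaks, even if the cytoplasm is a perfectly good place for SAP11 to act.

I expect unmodified SAP11 lines to crinkle at 10 weeks, while both export variants score at or near the untransformed controls, whether the localization signal is intact or disabled. That would falsely suggest a need for nuclear localization. I would instead append the export peptide to full-length SAP11 and compare it with a matched, export-defective peptide, which controls for the addition itself. I would also include full-length SAP11 with only the localization signal disabled, and confirm protein accumulation and target binding. Under your supposition, those intact cytoplasmic variants should crinkle like unmodified SAP11.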